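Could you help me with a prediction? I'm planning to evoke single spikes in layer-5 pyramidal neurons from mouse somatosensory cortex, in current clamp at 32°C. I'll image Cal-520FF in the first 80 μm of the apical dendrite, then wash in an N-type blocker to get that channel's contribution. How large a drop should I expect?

You're reading one component from a total that several pathways feed. If removing it strengthens the others, the total can hold steady or even climb. Blood vessels do something similar after capsaicin: their nitric oxide production falls, yet they relax normally to acetylcholine because other dilating signals fill in.

In your dendrites, calcium entering through N-type channels activates BK potassium channels, which help end the spike. Take that away and the spike can last longer, letting more calcium through other subtypes. So you may see a rise of roughly a quarter, and wrongly decide that N-type channels supply nothing. Not every lab finds this, so test it in your cells.

Image voltage at the same spot with identical drug delivery. Load JPW1114 for 30 minutes, repatch without dye, and record at 20 kHz in eight to ten cells. Align the peaks and look for widening within the next half millisecond. Do this for any other blocker too, since ML218 plus NNC 55-0396 can shrink the spike and probably exaggerates T-type influx.

Then block BK with 1 μM iberiotoxin before adding your N-type blocker, and calculate 1 − (both drugs)/(iberiotoxin alone). If the coupling operates, expect a drop near 20%, which describes the N-type contribution during a broadened spike.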